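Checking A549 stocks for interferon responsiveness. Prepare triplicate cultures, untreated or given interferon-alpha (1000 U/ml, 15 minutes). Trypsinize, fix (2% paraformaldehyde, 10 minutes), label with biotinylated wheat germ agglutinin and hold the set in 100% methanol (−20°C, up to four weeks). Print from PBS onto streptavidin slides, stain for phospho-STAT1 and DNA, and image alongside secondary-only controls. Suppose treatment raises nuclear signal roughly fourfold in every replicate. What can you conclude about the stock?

Interferon-alpha drives STAT1 tyrosine phosphorylation and nuclear entry within minutes, so a rise in nuclear signal at 15 minutes is what responsive cells should give. The untreated cultures set the baseline, and the secondary-only controls show how much of that baseline is background from detection.

Could up to four weeks in methanol have weakened the signal? For that, the phosphoprotein would have to be extracted or dephosphorylated during storage. Paraformaldehyde has already crosslinked it in place, phosphatases are effectively inactive in pure methanol at −20°C, and phosphotyrosine is chemically stable under those conditions. Cold methanol is in fact a standard way to permeabilize and store cells for phospho-STAT staining. Treated and untreated cells are also held together, so any slight loss would be shared and would tend to narrow the difference. It could not create a fourfold rise in every replicate.

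The stock is interferon-alpha responsive. Its type I interferon receptor and associated JAK kinases are functional, giving a reproducible, roughly fourfold increase in nuclear phospho-STAT1 after 15 minutes at 1000 U/ml. Record it as passing the check.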